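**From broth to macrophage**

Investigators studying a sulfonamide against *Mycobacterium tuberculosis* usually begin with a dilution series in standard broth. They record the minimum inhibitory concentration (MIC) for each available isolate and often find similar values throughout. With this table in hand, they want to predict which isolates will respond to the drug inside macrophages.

Such values come from bacteria growing without vitamin B12, where the methionine synthase MetE recycles methylfolate. Host cells appear to provide B12, which represses MetE and leaves the job to B12-dependent MetH. In strains with defective MetH, including CDC1551, folate becomes trapped and sulfonamide susceptibility rises steeply. Isolates that match in broth can therefore diverge in cells.

Inspect metH for truncations, and test each isolate beside a MetH-intact reference in three media: plain broth, broth with 1 µM cyanocobalamin, and broth with cyanocobalamin plus 1 mM L-methionine. Shield the vitamin from light and increase it until the MIC levels off. Every condition needs a growing drug-free control, since B12 itself can stall defective strains.

Calculate the ratio of the plain MIC to the B12 MIC. It should be large only where MetH is defective, and a shift that persists with methionine makes simple starvation unlikely.

Few strains have been examined, and the trapping is inferred from other bacteria. Check predictions against colony counts for both genotypes in treated and untreated macrophages kept in serum.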